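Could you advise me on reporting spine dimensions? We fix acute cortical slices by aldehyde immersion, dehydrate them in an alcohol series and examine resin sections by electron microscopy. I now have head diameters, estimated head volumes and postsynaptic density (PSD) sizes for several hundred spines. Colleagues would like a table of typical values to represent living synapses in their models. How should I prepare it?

Give heads and PSDs separate corrections, because your processing can shrink heads substantially without changing PSDs. Raw values would then understate head size, while one shared factor would exaggerate the synapses.

Provisionally multiply head diameters by 1.22 and head volumes by 1.81, and keep PSDs as measured. Tabulate raw values alongside.

Laboratories disagree about this effect, so check it by high-pressure freezing matched tissue from the same animals. Find the multiplier that aligns fixed head profile areas with frozen ones, and use its square root for diameters. Compare PSD lengths independently.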